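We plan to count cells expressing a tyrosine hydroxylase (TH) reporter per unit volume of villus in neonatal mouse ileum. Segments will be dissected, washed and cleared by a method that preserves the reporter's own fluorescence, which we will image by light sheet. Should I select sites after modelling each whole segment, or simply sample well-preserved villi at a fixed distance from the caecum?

Antibody penetration is the usual concern at that depth, but your reporter needs no antibody. A subtler question is whether handling removes something that you mean to count, since weak connections can break even in gently moving liquid. Perfusion, for example, detaches membrane bulges from antibiotic-treated bacteria and probably skews their measured lifetimes that way.

Your segments may well lose some outer muscle and myenteric plexus without looking damaged. Anyone measuring TH in the outer wall would then miss fibers, and would need a 3D reconstruction to find two complete plexuses and trim off bright entering bundles.

You, however, are counting in villi, on the opposite face of the wall. Neither your cells nor your reference volume includes the muscle or those bundles, so their presence or absence changes neither term of the ratio. Take the fixed position, outline the villi blind to group, and count as planned.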